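A coral ecologist might reasonably assume that eggs fertilised in a sperm-permeable container met another colony's sperm, provided that sealed controls stay unfertilised. Yet at low fertilisation rates, every embryo can be self-fertilised. The controls possibly miss this because selfing starts late or varies among colonies.

A biochemist who spins down mitochondrial extracts may likewise call the whole pellet aggregated protein. Some of it disperses with sonication, however, and is possibly just loose assemblies or poorly extracted membrane. Both researchers have named a mixture after one ingredient.

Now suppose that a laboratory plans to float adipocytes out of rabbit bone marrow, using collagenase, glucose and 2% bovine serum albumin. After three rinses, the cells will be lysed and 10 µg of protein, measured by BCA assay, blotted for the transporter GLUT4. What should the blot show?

Once again a total stands for one component, and will exaggerate it if others are present. Albumin would join the protein count as selfed embryos join the tally and loose material joins the pellet. Expect GLUT4 to look too low, perhaps with a false band at 60–65 kDa just above it.

For marrow this is a suspicion, but in ordinary adipocytes three washes do not reliably remove albumin. Omit it from the digestion as well as the rinses. The scant evidence available suggests no loss of yield. To check, isolate halves of one sample with and without albumin, count the cells and probe both lysates for it.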